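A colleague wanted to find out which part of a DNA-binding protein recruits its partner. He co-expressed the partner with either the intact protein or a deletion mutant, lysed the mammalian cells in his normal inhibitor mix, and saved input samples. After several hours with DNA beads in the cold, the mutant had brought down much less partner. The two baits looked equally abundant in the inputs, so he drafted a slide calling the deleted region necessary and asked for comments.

Matching the inputs is customary, but it shows only what was present before binding began. A deletion can expose a region that invites degradation, and the proteasome is poorly blocked by routine inhibitor mixes. His mutant may bind perfectly well and simply fail to last through the incubation.

He should repeat the experiment with fresh MG-132 added to his usual mix in every sample. Diluting a 10 mg/mL DMSO stock 1:500 gives 20 µg/mL, which should be maintained throughout binding. This precaution has little documentation behind it, so he should also run a DMSO-only pilot alongside. Blotting the complete bead suspension at the beginning and end will show whether each bait and the partner retain essentially all their signal. If losses persist, he needs a shorter incubation or different inhibitors.

He should then confirm that his DNA site's configuration supports recruitment and check whether either construct alters partner abundance. The fair comparison is bound partner over input partner, less the partner-only background ratio, at similar bait recovery. The slide should wait until then.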